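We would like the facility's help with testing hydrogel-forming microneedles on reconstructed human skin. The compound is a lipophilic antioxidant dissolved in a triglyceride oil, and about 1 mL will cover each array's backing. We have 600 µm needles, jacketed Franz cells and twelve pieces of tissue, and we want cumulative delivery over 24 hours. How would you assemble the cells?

Thank you for the details. The design hinges on one piece staying attached to another after its surroundings change. Adhesion that looks adequate on the bench may yield to new liquid or traction, and the resulting signal then gets the wrong explanation. In assays of gelatin digestion, some cancer cells rip the coating away, probably by pulling harder, and the bare patches are credited to enzymes.

In your experiment, a displaced array would be blamed on the antioxidant. The needles need tissue water to swell, and oil won't provide it, so lifting would make delivery read low or zero. Even a weighted mesh can allow this with PEG 400 on pig skin. For your tissue and vehicle it is a suspicion that needs a pilot.

We would surround the array with a 0.5 mm steel spacer, giving it space to expand, and press it in for 30 seconds over a firm support. Next we would add a rigid grid with about 60 mm² open, clamp the entire stack, and pour in the oil last. Try two tissues first. At 24 hours the needles should be swollen and embedded, with methylene blue showing the full pattern of holes. Adjust the spacer if necessary before using the rest.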